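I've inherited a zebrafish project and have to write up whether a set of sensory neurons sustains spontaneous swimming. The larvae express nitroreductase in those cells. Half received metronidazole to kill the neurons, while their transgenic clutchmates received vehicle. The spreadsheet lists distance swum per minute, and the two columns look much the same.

What tells me the vehicle fish are normal? They carry the construct too. Worms with miniSOG in touch neurons can crawl poorly without induction, which can conceal an ablation effect. That isn't seen consistently and may not extend to fish, so I'll check directly. I need vehicle-treated carriers beside vehicle-treated nontransgenic clutchmates. Worms need to be undisturbed hermaphrodites on food, so I'll likewise find conditions that expose reduced swimming. If my carriers already swim less, those columns could describe two impaired groups, and I can't write that the neurons don't matter.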